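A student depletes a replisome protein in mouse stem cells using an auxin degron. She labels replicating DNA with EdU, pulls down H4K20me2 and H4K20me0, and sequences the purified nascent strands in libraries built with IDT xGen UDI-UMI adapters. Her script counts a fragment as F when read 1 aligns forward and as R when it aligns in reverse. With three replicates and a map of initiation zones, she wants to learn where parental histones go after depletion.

**1. Which partition formula should she use, and how is it read?**

She needs (R − F)/(R + F). Ordinary Y-adapter geometry suggests that read 1 matches the nascent strand, but xGen UDI-UMI adapters are reported to yield its complement in SCAR-seq. The familiar (F − R)/(F + R) would therefore name the wrong strand. Once corrected, a profile that is negative left of initiation zones and positive to their right shows leading-strand preference.

**2. Would matching replicates, with the two marks pointing opposite ways, prove her orientation right?**

They would not. Multiplying every score by −1 preserves both features, so reversed data look equally convincing.

**3. What would settle the direction?**

She should put a sample of known bias through the same adapters and script. H4K20me2 in MCM2-2A cells must come out strongly leading, and a mirror image means the sign is inverted. This control has the final say, because the reported inversion traces to the manufacturer and has no direct adapter comparison behind it.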